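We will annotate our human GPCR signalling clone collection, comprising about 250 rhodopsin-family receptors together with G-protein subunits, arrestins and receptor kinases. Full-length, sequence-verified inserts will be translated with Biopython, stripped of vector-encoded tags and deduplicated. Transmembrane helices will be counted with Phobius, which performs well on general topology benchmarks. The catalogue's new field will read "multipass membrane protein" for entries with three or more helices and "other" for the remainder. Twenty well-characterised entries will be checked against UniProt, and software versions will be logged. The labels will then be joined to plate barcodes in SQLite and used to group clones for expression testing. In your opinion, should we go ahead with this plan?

What matters here is whether a plausible prediction error could move a clone across your three-helix boundary. Phobius will not necessarily find all seven helices in every rhodopsin-family receptor. The seventh is relatively polar and can be missed, and the first can occasionally be mistaken for a signal peptide. Even both errors together would leave five helices, however. A receptor would have to lose five of its seven to be mislabelled, which is very unlikely with full-length, sequence-verified inserts.

Errors in the opposite direction also look remote. G-protein subunits, arrestins and receptor kinases have no membrane-spanning helices. Several attach to membranes through lipid modifications or lipid-binding surfaces, but those features do not resemble three long hydrophobic segments, and "other" describes these proteins correctly. The beta subunits are repetitive, but their repeats form a soluble propeller. An occasional spurious helix would leave any of these labels unchanged.

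Vector-encoded leaders and tags could confuse predictions at the amino terminus, but you are removing the added sequence first. Deduplication should also be harmless, since identical proteins receive identical labels wherever they sit on the plates. Twenty UniProt comparisons would be too few to establish the accuracy of exact helix counts, but they are a reasonable check for a systematic translation or parsing mistake, and the field records only the broad class.

Finally, the grouping suits its purpose. It separates receptors that need membrane insertion and trafficking from proteins made in the cytosol, which is a useful first division for expression testing.

I would go ahead as planned. Your collection falls into proteins with seven helices and proteins with none, and the threshold leaves ample room for error on both sides. I am confident that the risk of meaningful misclassification is low.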